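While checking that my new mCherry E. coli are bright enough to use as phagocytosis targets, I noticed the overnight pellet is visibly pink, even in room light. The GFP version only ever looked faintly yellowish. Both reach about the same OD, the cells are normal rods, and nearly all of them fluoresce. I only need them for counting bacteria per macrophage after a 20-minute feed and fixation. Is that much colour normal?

Yes, that is normal. E. coli expressing mCherry well routinely give pink to magenta pellets, especially after overnight growth, when the protein has had time to accumulate and mature. mCherry absorbs green and yellow light strongly, so you see it as a pigment even in room light. GFP absorbs blue light, which gives only a weak yellowish tint against an already beige pellet. With similar ODs, normal rods and nearly all cells fluorescent, you can go ahead.

For the feed, wash the bacteria in PBS, pipette well to break up clumps, and start at about 10 per macrophage. A few bacteria per cell is ideal for counting, so lower the dose if they overlap. mCherry absorbs a little at 600 nm and can inflate the OD, so if you need to match the dose closely to the GFP strain, compare them at 700 nm or do one plate count.

After the 20 minutes, wash three times with cold PBS and fix in 4 percent paraformaldehyde for 15 minutes at room temperature. mCherry survives this well and tolerates phagosomal acidity better than GFP, which suits your purpose. Avoid methanol, which can destroy the fluorescence. Keep the exposure short enough that the rods do not saturate, or neighbours will merge into one blob, and take a small z-stack so that you catch them all.

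If you need to distinguish ingested bacteria from those stuck to the surface, add an anti-E. coli antibody with a green or far-red label, without permeabilising. External bacteria will show both colours, and internal ones will be red only.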